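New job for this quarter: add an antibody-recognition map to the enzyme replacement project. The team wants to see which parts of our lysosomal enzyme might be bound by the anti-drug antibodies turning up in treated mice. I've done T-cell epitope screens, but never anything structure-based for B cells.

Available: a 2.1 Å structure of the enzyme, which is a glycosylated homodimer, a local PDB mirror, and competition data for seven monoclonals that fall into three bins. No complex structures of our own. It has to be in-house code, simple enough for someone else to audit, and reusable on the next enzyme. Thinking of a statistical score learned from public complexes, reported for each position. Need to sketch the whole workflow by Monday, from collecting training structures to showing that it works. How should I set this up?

I'd use amino acid log-odds scores summed over spatial neighbourhoods.

Select antibody-protein complexes at 3 Å or better using SAbDab, and cluster antigens at 30% identity, weighting clusters equally. Label residues within 4 Å of antibody as epitope, then remove antibodies. Score each amino acid as log(epitope frequency/non-epitope frequency), with pseudocounts. Keep buried residues in that background: surface-versus-core composition helps when scoring every position, and an exposure term doesn't fully replace it. Sum distance-weighted scores around each position, tuning the radius from about 20 Å.

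Cross-validate by cluster, reporting all-residue and surface-only AUC (above 15% relative accessibility) against an exposure-only baseline. Expect roughly 0.6 to 0.7 for surface-only AUC. The best background for ranking exposed residues is uncertain, so also try a surface-only table there.

Score your intact dimer, flagging glycan shielding and differences from any mouse enzyme the animals express.

Freeze the predictions, then test with HDX-MS or patch mutants, using one monoclonal per bin, since competition alone doesn't locate epitopes. Retained binding by the other bins provides a folding control for mutants.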